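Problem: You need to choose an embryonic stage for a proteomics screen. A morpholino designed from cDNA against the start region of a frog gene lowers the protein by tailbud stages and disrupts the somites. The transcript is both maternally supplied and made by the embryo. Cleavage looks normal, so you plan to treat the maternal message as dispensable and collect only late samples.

The usual reasoning is that a translation blocker silences maternal and zygotic messages alike, but yours may work through splicing, which would spare already spliced maternal RNA. Targets inside internal exons can trigger skipping, start codon or not. Targets crossing exon junctions can trigger intron retention with only about 12 contiguous bases paired, although how often is unknown.

Remedy: Before dropping the early samples, align the target to the genome. Perform RT-PCR after zygotic transcription begins, at the dose that disrupts somites, priming in exons that flank the junction or targeted exon. Skipping shortens the product, while retention adds the intron's length. Long introns need an intronic primer.

Accept a larger band only if it resists DNase, requires reverse transcriptase and exceeds the level in control-injected siblings. Sequence altered products, and measure normal message against a reference, since faulty RNA may decay. Check close paralogues and confirm the defect with a non-overlapping oligo.

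If splicing changes, normal cleavage may simply reflect untouched maternal message. Keep the early stages until you have measured protein there.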